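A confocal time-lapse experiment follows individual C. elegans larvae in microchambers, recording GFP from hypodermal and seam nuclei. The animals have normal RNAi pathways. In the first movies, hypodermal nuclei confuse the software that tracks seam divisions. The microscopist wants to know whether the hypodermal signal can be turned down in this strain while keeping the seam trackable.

Most people would first block RNAi transport with sid-1. Yet seam silencing requires enough double-stranded RNA, either made locally or imported. Native dpy-7 risks local production in dividing seam cells, which dpy-7syn1 avoids. That leaves import, and hypodermal hairpins can silence strongly without visibly dimming the seam. So express an intron-spaced GFP hairpin from dpy-7syn1 in the existing strain and expect trackable seam nuclei. Evidence is limited and other labs' results are mixed, so compare both tissues with non-carrier siblings at fixed settings, trying sid-1 if the seam dims.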